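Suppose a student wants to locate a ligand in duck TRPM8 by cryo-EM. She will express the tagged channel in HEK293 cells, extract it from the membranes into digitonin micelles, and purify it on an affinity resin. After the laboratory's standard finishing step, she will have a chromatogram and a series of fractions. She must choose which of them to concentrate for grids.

**When is the Superose 6 void peak the right material to freeze?**

It is right for cell-derived vesicles carrying avian TRPM8. They image poorly after affinity capture alone, and size exclusion greatly improves their contrast and distribution.

**Does her sample fit that description?**

No, it does not. Her channel is extracted into digitonin, so she has individual protein-detergent particles that elute within the column's separating range.

**What should she collect?**

The void typically holds aggregates in a detergent preparation. She should pool the included channel peak as usual, concentrate it and freeze it.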